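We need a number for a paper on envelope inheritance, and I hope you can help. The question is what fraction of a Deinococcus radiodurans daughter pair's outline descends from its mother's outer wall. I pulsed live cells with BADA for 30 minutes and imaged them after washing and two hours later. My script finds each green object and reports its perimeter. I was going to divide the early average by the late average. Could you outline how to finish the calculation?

I would repeat the experiment with a membrane stain before calculating anything. Your pulse labels the peripheral wall of this bacterium but leaves its septa essentially invisible. An early green object may thus be two sisters, and a late one has gaps where old septum has reached the surface. Your ratio also treats inherited wall as fixed in length, whereas both regions expand.

First, label exponential cells at 30 °C using roughly 30 µM BADA. At minute 15, add 15 µM Nile Red, and at minute 30, wash.

Second, image a portion without delay. Inspect each color on its own for an unbroken green exterior and a septum visible only in red. Few data support this pattern, and weak septal signal has not been excluded, so establish it in your hands.

Third, leave the rest in the incubator for a doubling time you have measured, probably near 130 minutes in rich medium, before imaging again. Avoid a two-laser movie, which can stall growth, and check the doubling against an unstained culture.

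Fourth, have the script segment on Nile Red. Keep 40–50 pairs per time from independent cultures, all symmetric, newly separated and free of new ingrowth.

Fifth, fit ellipses and integrate √(a²sin²t + b²cos²t) between the parametric angles t bounding each stretch, with a and b as the semi-axes. For a single starting cell, call the septum R₀ and the remaining perimeter G₀. For a later daughter pair, call the exposed red-only length R₁ and the remaining exterior G₁. The new internal septum belongs to neither.

Your fraction is G₁/(G₁ + R₁), calculated for each pair. It describes outline descended from the mother's outer wall, including subsequent growth, and assumes BADA remains where it was built in. To show how that share arose, compare G₀ with G₁ and R₀ with R₁ using Mann–Whitney tests.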